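Anyone sequencing microbes from blood cultures might assume that removing human cells can only improve the run. In fact, the extra treatment can produce DNA that quickly disables the instrument's nanopores, probably because contaminants come through. A purification can thus exchange one nuisance for another that suppresses detection.

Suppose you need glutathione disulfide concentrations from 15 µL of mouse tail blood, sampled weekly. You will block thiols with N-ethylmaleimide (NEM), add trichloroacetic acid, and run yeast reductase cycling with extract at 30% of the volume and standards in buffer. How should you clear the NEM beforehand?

This cleanup feeds almost directly into a delicate detector, so whatever it introduces can reduce the response. Solvent extraction corresponds to cell removal, and the reductase to the pores. Expect any residue to make the mice's values falsely low. Cell removal is optional, but NEM inhibits the reductase and has to go.

In the human blood assay, dichloromethane halves the rate, probably through dissolved solvent, while chloroform and ethyl acetate do worse. Octanol preserves about 95%. Mouse blood probably behaves similarly, but needs checking.

1. Shake the supernatant with five volumes of 1-octanol for two minutes.
2. Spin for 30 seconds at 10,000 × g and discard the upper layer.
3. Repeat twice, then neutralize without evaporation.
4. Calibrate with identically processed standards.
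5. Check replicate precision and spike some mouse samples with known disulfide, which should be almost fully recovered.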